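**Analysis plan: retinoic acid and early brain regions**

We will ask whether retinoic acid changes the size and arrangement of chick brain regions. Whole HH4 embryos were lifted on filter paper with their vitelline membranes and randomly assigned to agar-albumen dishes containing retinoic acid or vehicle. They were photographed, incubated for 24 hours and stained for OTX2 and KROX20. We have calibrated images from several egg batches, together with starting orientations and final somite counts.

**Interpretation of position.** Marker positions will be read directly along the embryonic axis. Mechanical reversal is a concern when excising the node and streak leaves an open slot in a loosely confined explant, because the separated neural halves can collide and push backwards into it. These embryos were cultured whole, with continuous neural plates. Standard culture is therefore adequate, without midline closure or a burned barrier.

**Measurements.** A scorer blind to treatment will record the presence and order of both markers, OTX2 domain length, and the distance from its posterior boundary to the first KROX20 stripe. Order and distance will be scored only where both markers appear. Missing domains will be reported as a separate outcome.

**Comparison.** The embryo will be the unit of analysis. We will fit OTX2 length against treatment and egg batch, and report the treatment difference with its 95% confidence interval. Somite counts will help us assess developmental delay.

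**Exclusions.** Embryos damaged during mounting will be excluded and counted by group. Malformations arising during treatment will be retained as outcomes.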